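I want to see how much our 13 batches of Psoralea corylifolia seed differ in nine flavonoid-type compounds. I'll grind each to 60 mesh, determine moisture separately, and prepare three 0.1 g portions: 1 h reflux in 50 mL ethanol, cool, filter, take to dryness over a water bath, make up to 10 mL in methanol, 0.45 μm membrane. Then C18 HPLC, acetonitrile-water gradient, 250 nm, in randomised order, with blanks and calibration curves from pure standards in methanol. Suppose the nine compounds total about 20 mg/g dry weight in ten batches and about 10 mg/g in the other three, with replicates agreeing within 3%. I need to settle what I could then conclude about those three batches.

I'm looking at a twofold gap with 3% repeatability, so I need to ask whether any step could reproducibly remove half the material from just three batches.

I'll start with hot ethanol and the water bath. Besides extracting and drying, they could oxidise phenols or interconvert chalcones and flavanones, and standards made directly in methanol would not reveal that. But these compounds are fairly robust in near-neutral alcohol for an hour or so, and isomerisation would mostly shift the profile. I might expect losses of a few percent to perhaps ten percent, shared across batches. Uneven overheating of dry residues would also tend to spoil the replicate agreement.

Next I think about the surfaces. Ethanol extracts seed oil, which could leave a film that holds prenylated flavonoids on the dish, while the paper and membrane could adsorb some. Yet I have only about 2 mg of analytes and roughly 10 mg of oil going into 10 mL of methanol, which dissolves these flavonoids well and discourages adsorption. Losing an extra milligram in only three batches is implausible, especially if I rinse the dish and discard the first filtrate.

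The sieve could also select the material, since oily seed cakes and the flavonoid-rich fruit wall may grind differently from the kernel. That could matter if I discarded a large coarse fraction, but grinding the whole sample to pass 60 mesh removes the concern. Moisture is already corrected for.

I would conclude that those three batches really contain about half as much of these nine compounds per gram of dry material. A spike carried through one high and one low batch would check handling recovery, but I expect the gap to stand. I could not attribute it to origin, maturity, processing or storage, or infer half the potency, since other constituents such as psoralen and bakuchiol were not measured.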